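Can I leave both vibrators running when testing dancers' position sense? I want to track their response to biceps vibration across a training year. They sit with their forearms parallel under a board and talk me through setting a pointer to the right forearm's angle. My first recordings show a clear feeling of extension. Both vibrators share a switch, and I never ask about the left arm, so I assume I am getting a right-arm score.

Your score reflects both arms. When forearms are parallel, the brain seems to use the difference between their signals, and vibrating the left too trims the illusion by around a fifth, or 2–3°. Unplug the left vibrator, or rotate that forearm about 90° outward at the same elevation, where it matters very little. Keep that arrangement all year.

These sizes are not established for dancers. Check by randomising left vibration on and off in both postures, letting baselines recover. Right-only minus both-arm illusion should shrink towards zero with the arm turned out.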